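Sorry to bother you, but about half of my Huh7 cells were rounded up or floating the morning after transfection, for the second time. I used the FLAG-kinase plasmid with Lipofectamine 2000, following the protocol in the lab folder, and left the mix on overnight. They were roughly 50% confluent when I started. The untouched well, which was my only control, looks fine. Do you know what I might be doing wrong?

The likeliest cause is toxicity from leaving Lipofectamine 2000 overnight on fairly sparse cells. It is harsh at 50% confluence because each cell gets a larger dose, and this is a common, fixable problem.

Next time, seed so that the cells are 80 to 90% confluent at transfection, and replace the mix with warm complete medium after 4 to 6 hours. For a 24-well plate, start with 0.5 µg DNA and 1 µL lipid per well, or five times those amounts for a 6-well. Make the complexes in Opti-MEM, then add them dropwise to cells in medium with serum but no antibiotics. If the lab protocol has the cells in serum-free medium overnight, that will be adding to the damage.

The other two possibilities are the kinase itself, since some cause rounding or death when overexpressed, and endotoxin in the plasmid prep. An untouched well can't separate these, so add wells with lipid alone and with a GFP plasmid or empty vector that works well for a labmate. GFP is handy because it also shows your efficiency. If you have enough cells, run the set with both short and overnight exposures.

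If both plasmids kill the cells, the conditions are still too harsh, so halve the DNA and lipid. This can happen even when lipid alone looks fine, because complexes are often more toxic. Lipofectamine 3000 or FuGENE HD would be a gentler fallback.

If only your plasmid kills them, make a fresh endotoxin-free prep. Should that still be toxic, suspect the kinase and use a quarter as much, made up with empty vector, then harvest at 16 to 24 hours. A kinase-dead version, if the lab has one, will tell you whether its activity is responsible.

Before discarding any floaters, check them with trypan blue. If they are mostly alive, the kinase may be changing adhesion, which could be a real result.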